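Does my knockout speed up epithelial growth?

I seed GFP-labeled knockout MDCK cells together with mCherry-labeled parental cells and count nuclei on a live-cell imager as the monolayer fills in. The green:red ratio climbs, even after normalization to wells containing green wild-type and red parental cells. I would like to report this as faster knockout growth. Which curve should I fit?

Fit each color's absolute counts separately. The cells compete for space, so your normalized ratio could climb mostly because red cells are being crowded out.

With seeding and conditions matched, compare green knockout counts against green wild-type counts. Then compare red counts beside knockouts against red counts beside wild-type cells. Estimate both differences with intervals across independent experiments. The first gives the knockout's change in mixed culture, and the second gives its effect on neighbors. You cannot assume the size of either. Add unmixed wells before claiming faster growth without competitors.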